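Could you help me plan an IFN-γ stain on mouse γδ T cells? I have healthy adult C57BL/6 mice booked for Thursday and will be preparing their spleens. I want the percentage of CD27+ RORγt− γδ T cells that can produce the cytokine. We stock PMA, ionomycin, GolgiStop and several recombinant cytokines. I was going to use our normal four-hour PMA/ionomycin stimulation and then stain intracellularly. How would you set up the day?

Your target cells are splenic CD27+ RORγt− γδ T cells, a population that readily makes IFN-γ on direct stimulation. PMA/ionomycin alone badly underestimates IFN-γ capacity in RORγt+ γδ T cells from the small intestinal lamina propria, which are best primed with IL-23. Your gate contains none of those cells, so use your normal protocol.

1. Press each spleen through a 70 µm strainer, lyse the red cells, wash and count. Keep the animals separate.

2. Plate one to two million cells per well in complete medium. Since γδ T cells are scarce in spleen, set up replicate wells that you can pool for acquisition.

3. Give the test wells PMA at 50 ng/mL, ionomycin at 750 ng/mL and your usual dose of GolgiStop, all at the start. Give a matching set GolgiStop alone. Incubate for four hours at 37°C.

4. Wash with cold PBS, apply a fixable viability dye and block Fc receptors. Stain the surface for CD3, TCRγδ, TCRβ and CD27.

5. Fix and permeabilize with a buffer suitable for transcription factors, then stain for RORγt and IFN-γ. Prepare compensation controls and an IFN-γ fluorescence-minus-one control.

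6. Gate on live, single CD3+ TCRγδ+ TCRβ− cells, followed by the CD27+ RORγt− subset. Inspect the gates in both conditions, since activation can shift surface staining.

7. Divide the IFN-γ+ count in that gate by its total count and multiply by 100. Subtract the same mouse's GolgiStop-only percentage.

The αβ T cells in each stimulated well provide a convenient check on your reagents, because some of their memory cells should make IFN-γ. Report one value per mouse, state the stimulation conditions, and interpret it in the usual way as the inducible IFN-γ+ fraction of this splenic subset.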